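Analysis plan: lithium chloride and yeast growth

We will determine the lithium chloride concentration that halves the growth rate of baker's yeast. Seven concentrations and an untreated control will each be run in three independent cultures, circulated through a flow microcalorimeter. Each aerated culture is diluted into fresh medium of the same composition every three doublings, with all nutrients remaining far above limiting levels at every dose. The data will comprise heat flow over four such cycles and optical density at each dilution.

Estimate each culture's exponential growth rate from the slope of the natural logarithm of heat flow against time, and use it as the endpoint.

That endpoint can mislead when a batch culture consumes its nutrients and passes through metabolic phases with different sensitivities, or when changes in maximal rate and nutrient affinity offset each other. Such cultures need both parameters fitted phase by phase against cumulative heat. Here, repeated dilution keeps nutrients saturating. No depletion phase occurs and affinity has negligible influence, so the slope measures the rate we want.

1. Subtract the baseline recorded with sterile medium.

2. Remove the settling period after each dilution, using the same rule for all doses. Treat the first cycle as acclimation.

3. Fit ln P = a + r·t to each remaining cycle, where P is heat flow, t is time and r is growth rate. Inspect the residuals for curvature.

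4. Confirm that r agrees with the rate calculated from optical density, since heat flow is standing in for biomass.

5. Average the cycles within each culture. The independent culture is the unit of replication.

6. Divide each culture's rate by the mean control rate. Fit relative rate = 1/[1 + (c/IC50)^n], where c is concentration and n describes steepness.

7. Calculate a 95% confidence interval that includes uncertainty in the control rate. If no dose halves growth, report the IC50 as above the highest concentration tested.

8. Present the individual rates and fitted curve. Describe the result as the IC50 for exponential growth rate under nutrient excess, stating the medium and temperature.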